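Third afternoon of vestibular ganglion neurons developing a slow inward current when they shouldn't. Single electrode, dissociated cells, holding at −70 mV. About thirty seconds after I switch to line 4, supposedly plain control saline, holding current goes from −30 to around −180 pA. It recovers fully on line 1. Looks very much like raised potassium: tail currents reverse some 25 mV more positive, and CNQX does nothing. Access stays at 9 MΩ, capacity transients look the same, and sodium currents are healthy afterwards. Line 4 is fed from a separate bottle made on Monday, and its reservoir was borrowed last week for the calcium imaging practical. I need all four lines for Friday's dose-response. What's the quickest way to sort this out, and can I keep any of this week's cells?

Line 4 very probably is delivering extra potassium. A 25 mV shift means about 2.7 times the normal concentration if the tails are potassium-selective, so 5 mM would have become roughly 13 mM. I suspect Monday's bottle first, because the effect has lasted three afternoons. Leftover high-potassium solution from the practical comes second, as that should weaken with use.

The quickest fix is to make fresh saline and replace the reservoir and tubing, flushing the valve and manifold port. Replacement beats rinsing because the practical may also have used ionomycin, which sticks to plastic. Save samples from the old bottle and reservoir first. An electrolyte analyser will settle the source in minutes, whereas an osmometer could miss it.

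Without an analyser, run line 1's saline through the old line 4, then Monday's saline through a good line, flushing it afterwards. The current will follow the bottle or the hardware. If good saline still produces it through new plumbing, match flow rates and outlet positions. Before Friday, run the same saline through all four lines onto one cell for two minutes each and confirm that holding current stays flat. Make all the doses from that batch, and time the exchange with dye, since your thirty-second delay may be mostly dead volume.

You can keep recordings made before the first switch to line 4, and those from unexposed dishes. Data after washout are reasonable too if holding current and tail reversal returned to baseline, but flag them, along with later cells from the same dish, and check that your conclusions hold without them. Exclude anything measured on line 4 or using it as the control. Also check whether Monday's bottle was used to dilute any drugs, as those applications would need repeating.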